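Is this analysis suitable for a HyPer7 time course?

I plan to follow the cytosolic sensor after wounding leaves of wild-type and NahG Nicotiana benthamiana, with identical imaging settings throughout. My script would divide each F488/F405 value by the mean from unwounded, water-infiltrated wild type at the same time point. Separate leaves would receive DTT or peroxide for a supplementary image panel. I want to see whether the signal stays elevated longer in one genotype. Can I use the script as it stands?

Yes, your normalisation is fine. The known trouble with NahG arises when a DTT reading is used as the minimum of a calibrated scale. In that genotype's cytosol and plasmodesmata, 10 mM DTT pushes the ratio upwards within three minutes. Subtracting such a reading understates oxidation and can create a difference from wild type.

Your script divides by the water-infiltrated wild type, and the DTT leaves appear only in a separate image panel. No DTT value reaches the time course, so whatever that reagent does in NahG cannot bias your curves. You need neither a replacement minimum nor a correction factor.

Calculate the normalised ratio at each time as R divided by the corresponding wild-type mock mean. Average cells within each plant so that plants are your replicates, and label the axis as the HyPer7 ratio relative to wild-type mock. Then run the script unchanged and compare how long the wounded leaves of each genotype take to return towards their starting values.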